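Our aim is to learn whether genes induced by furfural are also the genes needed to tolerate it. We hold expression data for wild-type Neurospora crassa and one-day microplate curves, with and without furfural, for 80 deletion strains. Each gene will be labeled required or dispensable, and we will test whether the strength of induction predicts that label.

The natural first move is to assign labels from the existing curves. However, a deletion can grow like wild type in liquid while being distinctly sensitive on agar. Calling that gene dispensable would distort the very association we want to estimate, so labeling will wait until all 80 strains have been tested both ways.

We will calibrate each format on wild type at 0, 15, 30 and 60 mM, retaining an untreated control, a moderate dose and a strong dose. Assays will use one carbon source, equal inocula, concurrent wild type and three independent replicates.

On agar, we will record the wait before growth and then the radial rate over several days. Each mutant's fraction of untreated rate retained will be divided by the wild-type fraction. In liquid, after subtracting blanks and starting absorbance, we will calculate added lag and 1 − treated/untreated endpoint absorbance. Germination counts at four and six hours will form a separate outcome.

A gene will be labeled required if any outcome shows repeatable sensitivity outside wild-type variation and complementation reverses it. Because the frequency of disagreement between formats is not established, we will also report the association with induction for each format alone.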